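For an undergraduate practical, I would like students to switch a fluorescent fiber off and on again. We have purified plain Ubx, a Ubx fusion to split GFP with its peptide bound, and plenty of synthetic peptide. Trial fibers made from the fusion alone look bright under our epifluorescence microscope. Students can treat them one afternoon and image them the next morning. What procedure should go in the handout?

Build the handout around 1.25 M NaCl during stripping and refolding. Acid with little salt switches fibers off but tends to leave them off, probably because negative side chains beside the emptied site grip the positive Ubx. Salt shields those charges. Half-molar is insufficient, and 1.5 M leaves fibers too bright to show a response.

To lower background, draw 10–20 µm fibers from 10% fusion and 90% plain Ubx. Have students use four 10-minute baths, each based on 50 mM Tris and 50 mM NaH2PO4.

1. The first is pH 2.0, with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. The second is pH 8.75, with NaCl intentionally lowered to 0.3 M for this bath only.
3. The third is pH 7.5, with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole.
4. The fourth matches the third, with 20 mM imidazole.

Detergents cannot replace the salt. Finish overnight at 25°C in 100 mM sodium phosphate, 0.5 M NaCl, pH 8.0, with and without 120 µM peptide. Rehearse it yourself, because supporting data are sparse and cover just one cycle.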